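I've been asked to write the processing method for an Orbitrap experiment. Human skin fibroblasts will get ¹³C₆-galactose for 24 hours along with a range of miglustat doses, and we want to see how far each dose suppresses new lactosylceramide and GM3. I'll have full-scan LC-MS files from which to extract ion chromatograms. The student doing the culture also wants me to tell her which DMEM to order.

Above all, I need to extract M+12 as well as M+6 for both lipids. These cells put two labeled hexoses into most of their labeled lactosylceramide and GM3, even at 25 mM glucose. A full scan will record those ions, but my software will only integrate the masses I give it. With M+6 alone, I'd leave more than two thirds of the labeled molecules in the untreated wells uncounted, and those wells anchor the whole dose curve.

So each singly charged species gets three windows: the native m/z, that value plus 6.02, and that value plus 12.04. I'll add the last two areas, normalize to internal standard and protein, and divide each dose's result by the vehicle result.

As for the order, low-glucose DMEM is tempting because there would be less unlabeled sugar around. But it might lose us a good deal of labeling, and nothing in this design calls for it. I'll tell her to buy the regular 25 mM formulation and add tracer to 2.5 mM.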